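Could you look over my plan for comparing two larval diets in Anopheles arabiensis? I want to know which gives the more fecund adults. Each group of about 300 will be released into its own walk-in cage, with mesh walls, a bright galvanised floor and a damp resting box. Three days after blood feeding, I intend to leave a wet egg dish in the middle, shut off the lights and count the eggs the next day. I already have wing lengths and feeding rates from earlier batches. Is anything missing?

Plan on lighting each dish dimly all night, once you have validated this in your colony. In large dark cages with reflective floors, Anopheles gambiae often lay on the metal, probably taking it for water. If yours do likewise, missed eggs could pass for a poor diet. The remedy comes from one facility's experience with gambiae, so your species needs its own check.

1. Move the dish next to the resting box before dusk.
2. Point a cool lamp at it, barely bright enough to single it out, with little light reaching the metal. Power it independently of the room timer and leave it on until morning.
3. Before comparing diets, alternate lit and unlit collections in comparable cages. Clean some marked floor patches before each one.
4. Estimate floor eggs as patch eggs multiplied by total floor area and divided by sampled area. Then calculate capture as dish eggs / (dish eggs + floor eggs).
5. Adopt the faintest setting that gives high capture, and use it for both diets.

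If floor laying persists, a matte floor covering is a sensible fallback.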